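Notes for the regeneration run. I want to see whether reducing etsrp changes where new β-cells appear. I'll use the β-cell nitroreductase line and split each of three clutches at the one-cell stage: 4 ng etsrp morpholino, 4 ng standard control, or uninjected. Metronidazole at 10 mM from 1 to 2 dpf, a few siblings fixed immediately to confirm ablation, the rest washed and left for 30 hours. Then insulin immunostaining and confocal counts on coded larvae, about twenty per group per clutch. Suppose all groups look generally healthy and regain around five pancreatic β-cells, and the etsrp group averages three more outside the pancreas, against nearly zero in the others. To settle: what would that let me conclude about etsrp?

Taking the morpholino first, it could bind unintended RNAs, and the standard control cannot test that because its sequence differs. However, the usual trouble is p53 activation, cell death and developmental delay. Your dose is moderate, the larvae look healthy, and pancreatic recovery is unchanged. An off-target effect would have to produce extra insulin-positive cells in a new location while sparing all that. This is possible, but less likely than an effect of etsrp itself, whose loss is known to let vascular progenitors adopt other fates.

Metronidazole can stress larvae at 10 mM, but it, any solvent, the washes and the staining are shared across groups, and the standard control covers the injection. One interaction deserves thought: etsrp knockdown impairs vessels, which might reduce drug delivery and leave displaced survivors. At this age, though, metronidazole enters by diffusion, so poor circulation should matter little. Your immediately fixed siblings address this directly, provided you include each group and look beyond the pancreas. Fixation and antibody background are also unlikely to create discrete insulin-positive cells in just one group.

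You could reasonably conclude that etsrp knockdown leads to ectopic insulin-positive cells during recovery from ablation, about three per larva, with no evident change in pancreatic regeneration. The likeliest reading is that etsrp normally restricts where such cells arise, directly or through its role in vascular development. I would go ahead, check for the expected vascular defect as evidence of knockdown, and confirm the attribution in an etsrp mutant or with a second, non-overlapping morpholino. The counts would not establish the cells' origin or maturity, or whether ablation is needed for them to appear. Unablated morphants would settle that last point, while lineage tracing and further β-cell markers would address the others.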